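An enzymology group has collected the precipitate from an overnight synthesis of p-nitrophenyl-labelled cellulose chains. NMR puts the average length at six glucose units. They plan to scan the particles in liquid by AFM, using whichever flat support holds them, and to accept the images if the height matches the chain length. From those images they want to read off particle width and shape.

Begin with what sets height. Each glucose unit contributes about 0.5 nm, and the chains stand roughly upright, so thickness ≈ 0.5 nm × 6 plus the label, or roughly 3–4 nm.

Width does not enter this equation. It depends on which assemblies attach, whether they rearrange, and how faithfully the tip follows them. Very different outlines can therefore pass the same height test. For this material, graphite yields soft, round, poorly tracked features, while mica yields rigid sheets of similar height. It follows that the group should fix the support as mica and test outlines separately.

The working preparation is empirical. Dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of fresh mica for 16 hours, rinse with water, and cover with 50 mM sodium acetate, pH 5.0. Tap softly and profile isolated sheets, requiring agreement between trace, retrace and rescan.

The dimensions belong to mica-bound, dried and rehydrated particles. Drying effects are unknown and the support evidence is limited, so other labels or chain lengths need checking on both surfaces.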